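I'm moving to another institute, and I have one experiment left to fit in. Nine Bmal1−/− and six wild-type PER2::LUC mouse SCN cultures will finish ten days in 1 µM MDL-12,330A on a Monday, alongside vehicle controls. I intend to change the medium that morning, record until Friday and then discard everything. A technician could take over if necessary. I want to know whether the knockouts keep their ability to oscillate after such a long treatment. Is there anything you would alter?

Ask the technician to take over, and turn Friday's disposal into a second washout. Once chronic MDL-12,330A is removed, wild-type SCN rhythms resume immediately, but Bmal1−/− rhythms usually resume only after another wash. My basis is qualitative observation, so I can't tell you how many of your nine will do this. Stopping on Friday would leave you unable to distinguish a delayed rhythm from a lost one.

On Monday, lift each membrane into a new dish containing 1.2 ml of drug-free recording medium with 0.1 mM luciferin, and record at 36 °C. On Friday, repeat this for all knockouts that are still arrhythmic. Four days is a sensible gap to try, though there is no proven interval. Continued recording matters too, because time alone may be what they need.

Have the technician fit the baselines and mark recurring peaks individually, accepting the uneven intervals, averaging around 18 hours, that untreated knockouts show. Leave the cultures running until the following Friday, and make your call from the complete traces.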